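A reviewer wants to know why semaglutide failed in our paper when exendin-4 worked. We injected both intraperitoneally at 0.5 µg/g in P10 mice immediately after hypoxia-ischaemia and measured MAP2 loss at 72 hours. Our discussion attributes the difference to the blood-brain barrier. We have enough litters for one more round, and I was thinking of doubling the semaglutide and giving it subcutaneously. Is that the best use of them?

I would lower the dose instead. At 0.5 µg/g, semaglutide can drive glucose down in injured pups within 30 minutes and keep it low into the next day, unlike exendin-4. That can worsen lesions and kill pups. Doubling risks more harm, and subcutaneous injection doesn't prevent it.

First, go through your records for deaths before 72 hours, which the MAP2 data would miss.

Use the new litters for vehicle and single injections of 0.25 and 0.5 µg/g, each with and without oral glucose. Read blood glucose in these injured pups, and in an exendin-4 reference group, before treatment and after 30 minutes, 2 hours and 24 hours. Start supplementation at 2 mg/g and adjust it from repeat readings. If support lets 0.5 µg/g beat supplemented vehicle, you have evidence that hypoglycaemia hid the benefit. Until then, call it a hypothesis, since existing evidence is slight.

Hold back the barrier claim too. Semaglutide can raise brain cAMP within half an hour, so check that indirect marker before asserting poor access.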